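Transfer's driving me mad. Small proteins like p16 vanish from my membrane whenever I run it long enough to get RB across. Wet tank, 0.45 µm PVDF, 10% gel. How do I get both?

Switch to 0.2 µm PVDF, because p16 is almost certainly passing through the 0.45 µm membrane. Your gel isn't helping either, as 16 kDa runs at or near the dye front on a 10% Tris-glycine gel. I'd do the next run like this:

1. Use a 4–20% gradient gel, which resolves p16 and lets RB (about 110 kDa) out easily. If you pour your own, use 12% and stop with the dye front still on the gel.
2. Wet the PVDF in methanol and transfer in cold 25 mM Tris, 192 mM glycine and 20% methanol. Leave out SDS, which reduces binding of small proteins, and equilibrate the gel for only five minutes.
3. Run a mini tank at 100 V for 60 to 75 minutes with an ice pack and stirring. RB rarely needs longer, and you don't need every last bit out of the gel.
4. Let the membrane dry fully before blocking to improve retention, then rewet it in methanol and rinse.
5. Stain with Ponceau, cut at about 50 kDa and probe the halves separately.

On that first run, put a second membrane behind the first and Coomassie-stain the gel afterwards. If p16 turns up on the backing sheet, shorten the transfer. If a lot of protein remains in the gel around 100 kDa, add 15 minutes or drop the methanol to 15%. If p16 is there on Ponceau-positive blots only faintly and the backing sheet is clean, it may be washing off, so try fixing the lower strip in 0.4% paraformaldehyde for 30 minutes before blocking. HeLa lysate is a handy positive control, since many lines have deleted p16.

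If no single condition works, or you only have 0.45 µm membrane today, cut the gel at about 50 kDa and transfer the pieces separately. Give the bottom 30 minutes at 100 V in 20% methanol and the top your usual RB conditions.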